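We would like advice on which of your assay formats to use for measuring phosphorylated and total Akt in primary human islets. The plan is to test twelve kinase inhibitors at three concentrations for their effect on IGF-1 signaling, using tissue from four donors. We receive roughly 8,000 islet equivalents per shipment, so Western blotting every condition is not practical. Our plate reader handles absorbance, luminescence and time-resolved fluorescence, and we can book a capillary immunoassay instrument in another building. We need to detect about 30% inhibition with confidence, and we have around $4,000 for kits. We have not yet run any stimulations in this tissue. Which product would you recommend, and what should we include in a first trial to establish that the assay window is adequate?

I'd use a matched pair of HTRF kits for phospho-Akt Ser473 and total Akt, such as Revvity's. They need about 16 µL of lysate per measurement and no washing, which suits 36 treatments on limited tissue. First confirm that your reader supports TR-FRET at 620 and 665 nm, since time-resolved fluorescence alone does not guarantee this.

Triplicates plus controls come to about 120 wells per donor, or 6,000 IEQ at 50 per well. That is nearly 500 measurements per target before the pilot, so get a quote and request trial reagents, as $4,000 may be tight.

Run the pilot before buying the full kits, on a separate shipment if possible:

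1. Rest the islets overnight, then wash and starve them for two hours in 2.8 mM glucose with 0.1% BSA. Refresh the buffer before stimulating, because secreted insulin raises basal phospho-Akt.
2. Lyse 25, 50 and 100 stimulated, size-matched islets in 50 µL of kit buffer with phosphatase inhibitors, and check that both signals are linear.
3. Compare 0, 1, 10 and 100 nM IGF-1 at 10 minutes, and the top dose at 5 and 20 minutes. Screen at a dose giving about 80% of the maximum.
4. Run six to eight independent wells each of basal, stimulated, and stimulated after 30 to 60 minutes with 1 µM linsitinib. Add a partially inhibiting dose, and match DMSO throughout.
5. Check for IGF-1 resistance. Shipped human islets may barely respond, partly because chronic mTOR/S6K1 feedback uncouples the receptor from Akt. Give unstarved islets 100 ng/mL IGF-1 with 10, 20 or 50 µM MSDC-0160, which damps mTOR, for 90 minutes in serum-containing medium, against vehicle and each agent alone. The resistance and rescue vary between labs, so screen with the combination only if IGF-1 alone fails and it clearly works.

I'd proceed with at least threefold stimulation and a CV near 10% for the phospho-to-total ratio. At twofold, 30% inhibition of the induced response lowers the signal by only 15%, which triplicates will often miss. In that case, test one concentration with more replicates and titrate only the hits. Analyze with donor as the unit of replication.

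If your reader cannot do TR-FRET, Promega's luminescent Lumit assays are the closest alternative. A sandwich ELISA also works but usually needs more lysate. Keep the capillary instrument for confirming hits from leftover frozen lysate.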